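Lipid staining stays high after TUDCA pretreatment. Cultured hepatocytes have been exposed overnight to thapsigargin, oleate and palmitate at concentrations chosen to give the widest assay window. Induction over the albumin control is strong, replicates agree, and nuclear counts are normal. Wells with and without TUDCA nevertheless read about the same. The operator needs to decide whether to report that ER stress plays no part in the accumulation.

Reading this as a negative result is common, but it overlooks how completely high palmitate can obscure chaperone rescue. Fix oleate at 25 µM and titrate palmitate through 0, 50, 100 and 200 µM. Pair every thapsigargin condition with a fatty-acid-only control, and test both with and without 500 µM TUDCA. Subtract the matched control to find how much lipid thapsigargin adds, then express TUDCA's reduction as a fraction of that increment. Base the decision on the lowest load with a clear increment. Recheck this load whenever the cells or albumin ratio change.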